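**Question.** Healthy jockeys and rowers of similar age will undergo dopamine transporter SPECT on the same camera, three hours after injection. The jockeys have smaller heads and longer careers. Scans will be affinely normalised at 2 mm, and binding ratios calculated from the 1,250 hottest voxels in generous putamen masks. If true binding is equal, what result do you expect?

**Model answer.** Age-related transporter loss is the obvious worry, but the groups are of similar age. They do differ in a physical trait that enters the calculation, and any such trait can masquerade as the quantity sought. Counting DNA contacts, for instance, suggests extra copies of the inactive X chromosome, possibly because of its folding alone.

Here the jockeys should read higher, falsely suggesting more transporter. Their scans are enlarged more, and a fixed count covers only the most intense part of an enlarged striatum.

This happens because striatal volume scales as intracranial volume^0.4, leaving normalised volume proportional to DET^0.6, where DET is the native-to-template affine determinant. An extra 0.2 in DET can add over 10% to the ratio. Averaging round(1250 × DET^0.6) voxels instead should remove much of the gap.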